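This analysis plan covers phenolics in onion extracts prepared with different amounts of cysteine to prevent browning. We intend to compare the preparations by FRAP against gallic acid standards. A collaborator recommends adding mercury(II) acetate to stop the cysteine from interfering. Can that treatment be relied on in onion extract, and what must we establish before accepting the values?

Without masking, the comparison could reflect cysteine dose as much as phenolic content. In prepared mixtures, two moles of small thiol per mole of phenol give about twice the phenol's FRAP signal, and close to five times in an extreme pairing. This happens even when the thiol alone gives almost nothing, so a cysteine blank cannot correct it.

Binding the thiol with mercury(II) removes the excess, returning such mixtures to within about 10% of the phenol alone. Onion has its own phenolics and other constituents, and both the inflation and the success of masking will have to be established in that matrix.

1. We will determine free thiol in each extract, for example with Ellman's reagent.
2. We will read FRAP at six minutes on extract alone, cysteine alone, and the two combined at the same final concentrations. The spike will match the expected thiol level, or be about 6 µM final.
3. We will calculate the percentage excess as 100 × (combined reading − sum of separate readings) / sum of separate readings. Above about 10%, unmasked FRAP will be dropped.
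4. We will then add 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent. The dose must follow each extract's thiol content, since half an equivalent masks incompletely and more than 2.5 clouds the solution. Mercury is highly toxic, and all liquids and tips will be collected as hazardous waste.
5. We will repeat the three readings with masking, counting the spike in the mercury dose.

If masking brings the excess within about 10%, we will compare phenolics by masked FRAP. If it does not, we will run the same spike test with CUPRAC, which is additive within 5% for prepared mixtures with small thiols, and on a pass report total antioxidant capacity instead.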